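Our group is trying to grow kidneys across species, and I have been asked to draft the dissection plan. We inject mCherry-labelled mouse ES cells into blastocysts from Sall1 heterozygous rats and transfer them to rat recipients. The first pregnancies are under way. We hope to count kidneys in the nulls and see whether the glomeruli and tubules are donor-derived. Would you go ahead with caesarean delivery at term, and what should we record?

Yes, deliver at term. The concern about waiting belongs to rat cells in mouse hosts, where the roughly 30–40% tail chimerism needed for kidneys seems incompatible with life beyond E14.5. Your hosts are rats receiving mouse cells, so you have no such reason to harvest early or finish development in culture.

Record viability, fluorescence and kidney number for every fetus. Genotype the host with a rat-specific assay or sorted mCherry-negative cells, so that the donor's intact Sall1 cannot mislead you. Calculate rescue as nulls with kidneys divided by live null chimeras. Keep non-chimeric nulls to confirm the defect and non-null chimeras for comparison.

Section the kidneys and stain for mCherry with WT1 and LTL, adding a nuclear stain to expose unlabelled host cells. Podocytes and nephron tubules should be mouse-derived, because Sall1 loss vacates their progenitors. Expect rat cells to remain in collecting ducts, stroma and vessels. Describe the outcome as anatomical rescue, since sections alone cannot establish function or survival after birth.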